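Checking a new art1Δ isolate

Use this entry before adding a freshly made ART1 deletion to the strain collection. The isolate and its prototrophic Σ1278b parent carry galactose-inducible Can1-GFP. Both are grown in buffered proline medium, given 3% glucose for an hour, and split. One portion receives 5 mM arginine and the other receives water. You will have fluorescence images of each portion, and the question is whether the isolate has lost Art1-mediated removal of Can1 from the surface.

1. Note the stimulus. Proline cultures can conceal adaptor requirements when cycloheximide is added, because Can1 then enters the cell without Art1 or Bul1/2. Here the stimulus is arginine, whose transport exposes the Art1 recognition site. Keep the proline medium and score the images normally.

2. Inspect the water controls for a clear fluorescent rim, since Can1 must reach the surface before its removal can be measured.

3. Place one ellipse around each cell and a concentric one just inside the membrane. This separates surface signal from internal signal.

4. Divide the ring's mean intensity by the interior mean. Using a ratio reduces the influence of differences in expression.

5. Compare arginine with water within each strain. The parent's ratio should fall, which shows that the treatment worked. If it does not, repeat the assay before judging the isolate.

6. Accept the isolate if it retains Can1 at the surface while the parent responds, and PCR confirms the deletion. Record the medium and stimulus, because the conclusion applies to those conditions.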